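At 20 µM, the TGFβ receptor inhibitor LY2109761 can make fibroblasts remodel collagen, the very behaviour it suppresses at a tenth of that dose. It switches on ERK signalling, probably through some unidentified target. What strikes me is that the intended pathway stays off and the cells stay alive, so routine checks pass.

I've also been reading about an inhibitor of the stress sensor PERK. In infected lung cells, it eventually lowers phosphorylation of a second sensor, IRE1α, and whether it acts directly or through crosstalk is unknown. With both drugs, one can verify the advertised action perfectly and still misassign the result.

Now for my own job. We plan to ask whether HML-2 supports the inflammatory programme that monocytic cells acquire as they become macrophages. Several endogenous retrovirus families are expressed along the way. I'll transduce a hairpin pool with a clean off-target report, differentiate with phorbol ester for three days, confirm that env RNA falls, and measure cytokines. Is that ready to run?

Checking env alone is like blotting only PERK. The other families are my ERK or IRE1α: unwatched, and able to influence the outcome. If they go down with HML-2, I'll describe a collective effect as one family's work. Lowering the dose helps with the fibroblast drug but doesn't separate the two sensors, so I shouldn't count on gentler knockdown either.

There is some evidence, though thin, that HML-2 hairpins lower distant families in monocytic cells. Feedback through interferon or NF-κB might explain it, and my off-target report would be blind to that. I need to see whether it happens during differentiation. I'll add five expressed families to the first validation plate, including some with no hairpin match, and make sure that their primers can't amplify HML-2. I'll split the pool and test before and after differentiation, with non-targeting and no-reverse-transcriptase controls. If the others decline, I'll attribute the phenotype to several reduced families. If their confidence intervals exclude a meaningful drop, I'll claim specificity among those five.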